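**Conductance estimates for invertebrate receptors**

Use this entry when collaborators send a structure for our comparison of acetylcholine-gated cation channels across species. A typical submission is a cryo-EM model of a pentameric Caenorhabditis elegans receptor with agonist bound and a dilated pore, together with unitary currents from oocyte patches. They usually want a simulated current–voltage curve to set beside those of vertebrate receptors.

The usual practice of restraining the submitted coordinates throughout can trap extracellular side portals in a narrow state, making inward current several times too weak.

1. Run about four microsecond-long replicates with agonist tethered, the backbone free and the field off, because portals widen slowly.
2. Keep two or more typical frames after the geometry steadies. Require water-filled pores, since collapsed ones cannot conduct.
3. Anchor each backbone to its frame at 5 kcal/mol/Å² so that voltage cannot warp it.
4. Verify both polarities against recordings, because evidence across species is lacking and some false rectification may remain.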